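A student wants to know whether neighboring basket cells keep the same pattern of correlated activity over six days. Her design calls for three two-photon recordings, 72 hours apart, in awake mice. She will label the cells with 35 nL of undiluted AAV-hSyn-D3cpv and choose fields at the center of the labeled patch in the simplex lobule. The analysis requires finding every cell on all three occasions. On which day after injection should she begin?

The telling detail is direct synapsin-driven expression in interneurons at the injection center. These cells accumulate roughly 50–100 μM indicator and are bright by days 3–4. Their axons then bleb and they die, for reasons still unresolved. Usable data may end near day 6, or day 12 with mannitol, long before the customary three weeks have passed.

Recordings are therefore bounded on both sides. Brightness and recovery require a start day S of at least 3–4. With n sessions spaced d days apart, the last falls on S + (n − 1)d, which cannot exceed the deadline D. Hence:

S ≤ D − (n − 1)d.

Allowing for variation, D is 5 without mannitol and 10 with it. Here (n − 1)d is 6, so only mannitol gives a solution, namely days 4, 7 and 10. She should give it intraperitoneally (15%, 30 mL/kg) 15 minutes before the virus and train beforehand, using a headplate implanted earlier.

No slack remains, and D is thinly supported. She should take pilot stacks every two to three days from day 3 and set D two to three days before the first damage.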